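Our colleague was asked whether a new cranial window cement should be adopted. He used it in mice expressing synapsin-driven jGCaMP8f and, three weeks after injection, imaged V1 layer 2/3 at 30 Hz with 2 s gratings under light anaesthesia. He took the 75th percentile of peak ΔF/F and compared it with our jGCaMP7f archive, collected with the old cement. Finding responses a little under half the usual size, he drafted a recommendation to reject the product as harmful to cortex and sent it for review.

These amplitudes come from spike-driven flashes that overlap during a grating and are read once per frame. With jGCaMP8f, the flashes fade so quickly that 33 ms sampling misses peaks, and they probably pile up less. Healthy cortex should give only about 0.4 times the jGCaMP7f value. The corresponding factors are about 0.85 for jGCaMP8m and 1.9 for jGCaMP8s, even though every one of these has a larger single-spike response.

The draft therefore blames the cement for a drop that the indicator alone could produce. He should multiply the archived benchmark by 0.4 before comparing, after confirming identical neuropil subtraction, baseline, trial count and cell inclusion. Any inherited ΔF/F floor should be replaced by one-way ANOVA at P < 0.01 for an evoked increase.

On that scale his mice look ordinary, but the factor is too approximate to establish that the cement is harmless. The purchasing decision should rest on jGCaMP8f mice prepared with each cement, imaged with the same gratings and frame rate, and compared using one score per animal.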